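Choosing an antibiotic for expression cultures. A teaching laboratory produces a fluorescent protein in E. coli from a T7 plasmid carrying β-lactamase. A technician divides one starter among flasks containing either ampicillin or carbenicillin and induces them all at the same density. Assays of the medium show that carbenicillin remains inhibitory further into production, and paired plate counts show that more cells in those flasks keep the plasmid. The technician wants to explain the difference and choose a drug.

Better retention needs careful interpretation when it follows a change to the resistance gene. Lowering β-lactamase expression preserves the antibiotic while also reducing the protein that carriers must make. In that case, only a comparison in antibiotic-free medium can show whether selection deserves the credit.

Here, every flask came from one starter. The plasmid and its marker are identical, so there is no difference in construct burden to untangle. Omitting the drugs would simply make the two treatments the same. The ordinary reading applies: carbenicillin survives longer and suppresses plasmid-free cells for longer.

Proceed with the usual comparison. For each flask, divide the colony count on selective agar by the count on plain agar, correcting for dilution and using the same selective plates throughout. Subtract mean retention in ampicillin from mean retention in carbenicillin, and report the variation among flasks. Alongside this, give the measured time each drug stayed above its minimum inhibitory concentration for the host. Choose carbenicillin if its advantage holds at the intended harvest time and justifies the price.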